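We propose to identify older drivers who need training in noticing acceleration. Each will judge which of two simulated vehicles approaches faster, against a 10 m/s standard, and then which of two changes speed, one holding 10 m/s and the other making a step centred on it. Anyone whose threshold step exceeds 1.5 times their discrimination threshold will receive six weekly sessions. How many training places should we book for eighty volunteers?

The bookings depend on a ratio whose two halves measure different things: a span within one presentation, and a separation between presentations. If a choice can be made from a separation that is only part of the recorded span, the ratio is high before any impairment enters it.

Here, a vehicle stepping from 9 to 11 m/s finishes just 1 m/s faster than the steady one. A driver who can discriminate 1 m/s, and simply compares final speeds, gets a ratio of 2 and is referred. Even comparing the changes within each interval predicts about 1.4, close enough to the cutoff for measurement error to carry many over it. You could fill the course with unimpaired people.

Please revise the criterion before booking. The threshold that matches ordinary discrimination is (end speed − 10)/10. Avoid dividing by the starting speed, which would add further inflation. Fit both tasks against the excess over 10 m/s, read them at the same accuracy, and estimate each driver's ratio with a confidence interval. Equal sensitivity predicts about 0.7 to 1, so consider referral only when the interval lies above 1. Run a pilot scored in this way, and book places from the proportion who qualify.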